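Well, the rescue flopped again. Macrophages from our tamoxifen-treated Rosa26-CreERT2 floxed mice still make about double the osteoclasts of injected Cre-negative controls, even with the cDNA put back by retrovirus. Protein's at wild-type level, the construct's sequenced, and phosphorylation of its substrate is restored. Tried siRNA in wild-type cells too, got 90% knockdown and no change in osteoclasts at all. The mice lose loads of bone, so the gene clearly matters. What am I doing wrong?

Probably nothing. Your rescue and knockdown agree that the gene isn't controlling osteoclast number in these cultures. My first suspect is carry-over from the mouse. Deletion in other cells may prime or enrich the precursors before harvest, in a way that re-expression can't undo. That would also fit the bone loss.

The quickest test is deleting in macrophages from untreated mice with 4-hydroxytamoxifen, 300 nM for 72 hours before RANKL, alongside vehicle, Cre-negative and Cre-only controls. Confirm protein loss and include submaximal RANKL. No increase points to something acquired in the animal, though a role in earlier progenitors remains possible. Count precursors by flow and plate equal sorted numbers, which corrects enrichment but not priming. Reciprocal marrow chimeras, induced after engraftment, would then help locate the source.

CreERT2 activation itself can also disturb marrow, so compare tamoxifen-treated Rosa26-CreERT2 mice lacking floxed alleles, checking both cultures and bone.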